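A microbiologist would naturally assume that a nearly full-length draft genome contains nearly all its transfer RNA genes. With short, unpaired reads, it can lack half, because the repeats holding them break the assembly at any depth.

A neurobiologist might equally trust a microRNA panel that measures other targets well. Yet one early version can miss miR-124 in neurons full of it. The cause is unknown, and a separate PCR assay exposes the gap. In both cases, good overall performance conceals selective loss.

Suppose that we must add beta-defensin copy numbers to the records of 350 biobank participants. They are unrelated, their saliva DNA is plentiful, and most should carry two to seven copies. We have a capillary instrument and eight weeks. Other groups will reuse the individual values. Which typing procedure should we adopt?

With a single paralog ratio test, tidy clusters would offer the same false comfort as genome length. Its one primer pair counts only copies that it can amplify. A primer-site variant, particularly in a pseudogene, can leave a participant reproducibly one short. Because these losses vary between people, no standard correction will do.

1. Use multiplex ligation-dependent probe amplification, or three ratio tests with non-overlapping primer sites and different references, preferably in functional genes.
2. Compare markers for everyone, including confident calls.
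3. Investigate consistent one-copy deficits in any assay before averaging.
4. Release a confirmed integer only when independent markers agree. Record single-test results in the form "3 detected, 4 not excluded".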